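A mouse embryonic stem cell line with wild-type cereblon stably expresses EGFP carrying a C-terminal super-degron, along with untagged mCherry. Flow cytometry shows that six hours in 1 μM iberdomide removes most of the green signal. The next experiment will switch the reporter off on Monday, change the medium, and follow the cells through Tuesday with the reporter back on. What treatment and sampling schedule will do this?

Begin with what sets the reporter level P:

dP/dt = synthesis − (basal loss rate + drug-induced loss rate) × P.

The drug-induced rate saturates. Even with mouse cereblon, degradation is half-maximal at roughly 0.1–1 nM, so 10 nM already gives a half-life near half an hour and removes about 85–90% in 6 h. A hundred times more drug removes only a little extra.

If washing abolished drug-induced loss, P would climb to a plateau. Yet after 0.1–1 μM, it rises at 3 h and falls by 6 h, even with a second wash. Retained drug could explain this, although that is unproven. Excess dose therefore gains little depletion and costs lasting recovery, which leads to this procedure.

1. Treat for 6 h at 10 nM, with 1, 3 and 30 nM alongside. Carry all doses through washout, because the relapse threshold between 10 and 100 nM is unknown.
2. Rinse and add drug-free medium. Wash vehicle wells identically, and keep other wells continuously treated.
3. Sample before treatment and at 0, 3, 6 and 24 h after washout. Stopping at 3 h would hide a relapse.
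4. Green fluorescence includes background and varies with expression, so take geometric means in mCherry-positive cells and calculate R = (EGFP − background)/mCherry. Divide R by the vehicle value.
5. Choose the lowest dose that depletes enough and whose 6 h and 24 h values stay near or above its 3 h value. If the signal drops, reduce the dose before adding washes.

After 10 nM, expect roughly 70% of baseline at 3 h and about the same on Tuesday. Measure any recovery rate with earlier samples, since putting EGFP's usual day-long half-life into the equation underestimates early recovery severalfold. Never fit a steadily rising curve to a signal that relapses.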